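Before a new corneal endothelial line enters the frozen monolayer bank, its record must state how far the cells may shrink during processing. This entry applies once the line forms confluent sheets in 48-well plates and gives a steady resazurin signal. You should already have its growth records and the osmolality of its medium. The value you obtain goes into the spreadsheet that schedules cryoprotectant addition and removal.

1. Assign wells to sucrose, NaCl and isotonic controls on every plate. This matters most, because apparent tolerance depends on the solute. Sucrose can be the more injurious at equal nominal osmolality, so by itself it may understate tolerance, while salt may promise too much for sugar solutions. Experience elsewhere is inconsistent, so establish the pattern for each line.

2. Prepare eight levels of each solute, evenly spaced from 500 to 4000 mOsm/kg. Use isotonic HEPES-buffered saline with calcium and magnesium throughout, so that only the additive differs.

3. Weigh additions per kilogram of water. Allow m(1 + 0.095m) Osm/kg for sucrose at molality m, and 1.85m for NaCl, increasing to 2.0m at the top. The 1000 mOsm/kg level takes about 225 g sucrose or 22 g NaCl. Confirm by osmometry, since a mismatch can imitate a solute effect.

4. Record resazurin signals first to correct for uneven seeding. Treat both sets together for 15 minutes, return them to isotonic buffer, and reread after 24 hours of culture so that delayed injury counts.

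5. Divide each well's second reading by its first, then by the corresponding ratio for identically washed controls. This yield, Y, allows for growth and ordinary handling losses.

6. Fit the constants A, B and C in Y = A + (1 − A)/(1 + (ΔM/B)^C), with ΔM as the excess over isotonic osmolality. Fit the solutes separately, because agreement is what supports shrinkage as the cause. Where they disagree, remeasure the solutions and inspect for lifted cells.

7. Select an osmolality short of any appreciable decline in either curve, so that both support it. Enter isotonic osmolality divided by this value as the minimum fraction of osmotically active volume.

8. Verify the entry with the entire cryoprotectant procedure. Assess swelling and toxicity separately, as this assay covers neither.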